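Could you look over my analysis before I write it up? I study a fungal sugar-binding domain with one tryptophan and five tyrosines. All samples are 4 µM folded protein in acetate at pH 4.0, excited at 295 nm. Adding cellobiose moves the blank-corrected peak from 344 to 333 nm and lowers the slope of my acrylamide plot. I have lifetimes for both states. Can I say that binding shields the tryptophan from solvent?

Yes, provided the lifetimes do not account for the change in slope. I would ask for a control lacking tryptophan if you worked near pH 8, where some protein tyrosines lose a proton, absorb at 295 nm and fluoresce around 345 nm. At your pH of 4.0, even a tyrosine with a pKa of 7 is only about 0.1% ionized, so the standard treatment holds.

Divide each Stern-Volmer slope by that state's lifetime without acrylamide. A smaller quenching rate constant with cellobiose, together with your blue shift, supports shielding on binding.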